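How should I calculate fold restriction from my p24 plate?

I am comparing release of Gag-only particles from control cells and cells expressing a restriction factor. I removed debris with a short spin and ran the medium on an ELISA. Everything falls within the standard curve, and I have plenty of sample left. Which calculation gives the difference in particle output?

Most people would divide control p24 by restricted p24, but that probably gives only a minimum. With particles held back, soluble capsid can supply most of the remaining signal, making a twenty- to fortyfold effect look like five- to eightfold.

Save some input, ultracentrifuge equal volumes through 20% sucrose, and divide the control pellet's p24 by the restricted pellet's, allowing for cellular Gag. Confirm that the fractions sum to the input. Reports differ on this bias, so compare the pelletable share in your two conditions. Similar shares justify the simple division.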